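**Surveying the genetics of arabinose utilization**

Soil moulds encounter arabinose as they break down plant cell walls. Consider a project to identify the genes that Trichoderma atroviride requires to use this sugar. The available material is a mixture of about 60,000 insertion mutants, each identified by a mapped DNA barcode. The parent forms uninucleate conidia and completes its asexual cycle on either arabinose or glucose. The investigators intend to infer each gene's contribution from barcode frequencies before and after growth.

The conventional design, borrowed from yeast, harvests biomass from shaken broth, but with mycelium it can yield nearly unrelated replicate scores. Expect correlations of roughly 0.1, against roughly 0.6 when new conidia are harvested from agar. One unproven explanation is that chance advantages among germlings persist in a fused mycelium, whereas spores are separate units that can be mixed.

Plates are therefore the default. Divide freshly raised conidia into a reference sample and inocula for replicate minimal agar plates containing 1% arabinose or 1% glucose. After about 84 hours at 28 °C, collect and mix each replicate's new conidia for sequencing. Gene fitness is the mean, across barcodes, of log2(final relative abundance / reference relative abundance).

Accept a defect when fitness falls below −1.5 and its ratio to its standard error falls below −3, relative to both the reference and glucose. The glucose comparison removes mutants that sporulate poorly everywhere.

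Support for this design is limited, so measure replicate correlations in a pilot. Recovering known arabinose genes is insufficient, because they can emerge even when most scores are noise.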